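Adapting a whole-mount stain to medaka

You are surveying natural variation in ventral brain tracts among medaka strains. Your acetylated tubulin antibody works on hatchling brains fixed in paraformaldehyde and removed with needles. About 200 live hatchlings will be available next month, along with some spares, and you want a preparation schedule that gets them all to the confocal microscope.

**Likely obstacle:** At around five minutes apiece, dissection will consume two working days. Leaving the heads whole keeps the eyes and jaw in the way.

**Remedy:** Try a fixative that lets collagenase take the body apart. This frees intact brains from larval zebrafish, but it is not established for medaka, so begin with the spares.

Make PBST by adding 1% Triton X-100 to phosphate-buffered saline (PBS). Replace paraformaldehyde with 2% trichloroacetic acid in PBST, and fix anesthetized hatchlings for several hours at room temperature. Wash well in PBST, then rock separate batches in collagenase, 1 mg/mL in PBS, for 10, 15 and 20 minutes. Halt digestion with PBST washes, earlier if bodies start separating. Swirl gently in a dish and pick out the brains.

**Check:** Count whole brains per hatchling and look for continuous tubulin-stained tracts.

**If brains shatter:** Digest for less time.

**If bodies stay whole:** Confirm which fixative was used. Hand dissection remains the fallback.

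**If detail is poor:** The acid blurs bright-field anatomy and damages some antigens. Compare staining with paraformaldehyde-fixed brains before committing the survey.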